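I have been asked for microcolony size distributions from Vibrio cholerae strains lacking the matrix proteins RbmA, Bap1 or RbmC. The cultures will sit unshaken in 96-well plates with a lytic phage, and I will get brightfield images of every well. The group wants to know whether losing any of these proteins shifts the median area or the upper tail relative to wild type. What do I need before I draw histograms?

First I need to know which objects belong in them. With at least one lytic phage, some biofilm-defective V. cholerae mutants form aggregates that wild type does not. Even cells without the matrix polysaccharide VPS do it. If my threshold picks up such clumps, I will be listing them as microcolonies.

So I will image a few phage-treated wells of ∆vpsL, which makes no VPS, beside wild type for the whole run. I will normalize local contrast, threshold, and look at the masks with and without a maximum object area. If uncapped ∆vpsL scores near zero relative to wild type, I can drop the cap. Otherwise I will place it between the null's aggregates and wild-type biofilms and apply it to every strain.

A cap also cuts off the tail I was asked about, so I must report the cutoff and see that wild type's largest microcolonies survive it. If no cutoff separates the two kinds of object, I will size labeled matrix instead. The histograms wait until the null's masks are nearly empty and wild type's are intact.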